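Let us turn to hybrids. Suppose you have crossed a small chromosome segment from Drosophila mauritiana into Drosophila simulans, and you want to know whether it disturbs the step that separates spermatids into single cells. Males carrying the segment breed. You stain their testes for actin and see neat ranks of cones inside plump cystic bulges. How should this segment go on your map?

For now, mark it with a question mark. Offspring tell you that some cysts worked. Actin tells you that the machinery moved, and it can move without doing its job. You could lose something like half the cysts and see this same picture. That warning rests on very little mutant material, so you have to look in your own hybrids.

Take several males aged two to four days, plus matched simulans controls, and put testis cross-sections under the transmission electron microscope. Find the mature cysts, which are central and have differentiated mitochondria with a dense major derivative. Why be so choosy? Young spermatids are supposed to share cytoplasm, and your controls will show how often you pick an unfinished cyst by mistake.

Now keep two tallies. First, does every axoneme, with its mitochondrial derivatives, sit within its own membrane? Second, has the cytoplasm been removed? A spermatid can pass the first test and fail the second. Mark the segment as normal only when both defect fractions, male by male, match controls within limits you set before looking.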